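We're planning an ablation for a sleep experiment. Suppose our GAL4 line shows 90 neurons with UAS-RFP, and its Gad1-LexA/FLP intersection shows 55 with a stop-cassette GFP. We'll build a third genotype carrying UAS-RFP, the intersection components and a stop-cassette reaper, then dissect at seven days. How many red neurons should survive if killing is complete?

Best answer: Getting 35 requires that a target list made with one construct lie wholly within a census made with another. Lists compiled by different methods can overlap only partly, and then subtracting their lengths leaves too few.

If some of your 55 aren't among the 90, complete killing could leave well over 35 red cells. You'd blame weak ablation, while perhaps also killing unseen neurons that affect sleep.

A flip-out can apparently label many cells outside its counted parent. Nobody knows why, or how many lines do it, so these counts don't justify a survivor number. Put RFP and the flip-out GFP in the same flies, without reaper, and count red cells lacking green. That is your provisional expectation, since the reaper construct may differ again. Note any green-only cells too, and acknowledge that neurons outside the red pattern could contribute to a sleep phenotype.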